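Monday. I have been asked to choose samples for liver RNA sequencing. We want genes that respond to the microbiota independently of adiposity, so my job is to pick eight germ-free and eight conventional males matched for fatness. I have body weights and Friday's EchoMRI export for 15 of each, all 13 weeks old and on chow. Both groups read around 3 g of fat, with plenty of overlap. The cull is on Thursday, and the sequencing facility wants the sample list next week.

Before I pair anything, does 3 g mean the same thing in both groups? Probably not. A germ-free caecum weighs roughly 3 g against a normal half gram, and the scanner seems to assign its contents erratically to fat or water. Anything from a little to about half of a germ-free fat reading could be gut contents. I could pair lean germ-free mice with fatter controls, then credit the microbiota with genes that simply follow adiposity.

I cannot rescue the export. Taking the caecum off body weight leaves the fat value untouched, the error is too variable for one correction factor, and calibration does nothing about gut contents. Scanning carcasses without the caecum brings its own artefact, since conventional readings can go up. I need to match on dissected fat, so I will freeze every liver and choose afterwards.

1. I will keep Friday's lean masses, which are affected fairly evenly across groups and can serve as a covariate.
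2. On Thursday I will weigh each mouse, then remove and weigh its full caecum, which would give away the group.
3. A colleague who knows neither group nor caecal size will take the coded carcass and weigh the interscapular brown, inguinal white and visceral white fat, cutting to fixed boundaries.
4. I will compare each depot in grams, then fit depot mass = intercept + group effect + slope × lean mass. Body mass minus full caecum would also do for size, but total body mass would not.
5. I will plot scanned fat against summed depots by group. The evidence for this artefact comes from one laboratory, so I want to see whether our germ-free points sit higher or scatter more.
6. I will pair mice on summed depot mass, describing it as an index of adiposity.

If the depot weights barely overlap, I will have to tell the team that eight matched pairs are not available.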